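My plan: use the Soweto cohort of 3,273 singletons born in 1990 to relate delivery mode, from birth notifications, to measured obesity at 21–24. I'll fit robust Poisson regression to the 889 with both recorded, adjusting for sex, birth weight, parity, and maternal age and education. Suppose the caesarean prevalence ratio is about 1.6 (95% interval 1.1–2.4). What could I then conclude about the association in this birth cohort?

Let's write 889 over 3,273: we observe 27% of the cohort. That loss need not bias a ratio if it depends only on delivery mode or our covariates. Trouble arises if retention relates to obesity differently in the two delivery groups, or if the association differs among those lost.

Is that plausible? In South Africa in 1990, caesarean access was tied to income, population group and private care, which also bear on migration, follow-up and adult obesity. Maternal education captures only part of this. Creating the whole 1.6 would take strong differential selection, but a distortion of roughly 10% would bring our lower limit to 1. With 73% missing, that is quite credible, in either direction.

Separately, maternal obesity promotes both caesarean delivery and offspring obesity. Leaving it unadjusted could explain an appreciable part of the excess, which limits causal claims.

We can conclude that, among the 889, caesarean birth is associated with about 60% higher adjusted obesity prevalence. That suggests a positive association in the whole cohort, but does not establish it or its size. Before extending it, we should compare included and excluded members at baseline, weight for inclusion, and test how different obesity rates among the missing would change the ratio.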